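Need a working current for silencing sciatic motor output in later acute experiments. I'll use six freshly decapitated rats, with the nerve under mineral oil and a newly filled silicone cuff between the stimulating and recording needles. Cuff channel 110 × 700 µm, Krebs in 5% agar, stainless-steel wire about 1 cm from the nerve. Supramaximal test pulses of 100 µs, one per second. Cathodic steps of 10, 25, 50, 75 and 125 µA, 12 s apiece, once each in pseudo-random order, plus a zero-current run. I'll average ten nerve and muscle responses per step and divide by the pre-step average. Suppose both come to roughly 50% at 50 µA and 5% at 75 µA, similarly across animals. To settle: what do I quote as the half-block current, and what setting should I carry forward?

Each step differs from its baseline in elapsed time as well as current, and a preparation without circulation deteriorates, particularly at the neuromuscular junction. Dividing by the pre-step average cancels earlier decline but not decline during the step. To mimic half-block, however, responses would have to halve in roughly 10–20 seconds, whereas rundown takes minutes or longer. The zero-current run measures this drift, and the shuffled order and agreement between nerve and muscle further argue against it.

Later steps also follow more electrolysis, so alkali from the steel cathode could injure the nerve in a way that normalisation would conceal. The whole series passes about 3.4 mC, producing at most 35 nmol of hydroxide. The channel holds about 0.8 µl, containing roughly 20 nmol of bicarbonate, so buffering near the wire could be exceeded and distance matters. Diffusion covers only 1–2 mm in several minutes. Electrical migration is faster, but at roughly 11 V/cm for the largest step, even unbuffered hydroxide would move only about 3 mm, and about 6 mm over the entire series. Buffering slows that front further. Injury across 1 cm of fresh gel is therefore unlikely, and cumulative damage would follow step order more closely than current.

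The half-block current can be quoted as approximately 50 µA, cathodic, for this cuff under oil with 12 s steps. The setting to carry forward is 75 µA, which gives about 95% suppression. If complete silence is essential, the 125 µA results will show whether the extra current removes the remainder. Block and recovery should be confirmed in each later preparation, with fresh gel and similarly brief applications, since the margin against electrolysis products does not extend to minutes of continuous current.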